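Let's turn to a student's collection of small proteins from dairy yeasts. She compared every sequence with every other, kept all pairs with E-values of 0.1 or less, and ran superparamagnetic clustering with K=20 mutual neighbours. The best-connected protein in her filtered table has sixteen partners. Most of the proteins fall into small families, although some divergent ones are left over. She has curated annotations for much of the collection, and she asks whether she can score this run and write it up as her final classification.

Yes, she can. Those leftovers might tempt you to turn K up, so recall when that causes trouble. If the neighbour limit has been excluding links, raising it admits them, including links between families you had already resolved. Most of the added errors can then fall on previously clustered proteins. In that case you would raise K gradually and freeze assignments as you went.

But look at her table. No protein has more than sixteen partners, and she allowed twenty. Every retained pair is already a mutual neighbour pair. With K=64, or with all neighbours, she would build exactly the same graph, and any difference in the output would come from the randomness of the simulation. A larger K offers her no extra coverage and no extra edges to guard against.

So she scores the run in the usual way. First, she confirms that her temperature scan went from near zero until every cluster melted, and that finer steps change little. Second, she collects the leaf clusters at whatever temperatures they occur. Those are the ones that melt without breaking into two or more pieces of at least three proteins each.

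Third, she takes each cluster with at least four annotated members and gives it the annotation shared by at least half of them. Fourth, she counts true positive, false positive and false negative labels. Her error is false positives plus false negatives, all divided by the sum of true positives and false negatives.

Fifth, she reports the fraction of proteins clustered and says how many clusters had too few annotations to score. Finally, she gives sensitivity, the fraction of true labels recovered, both with and without the unclustered proteins counted as misses.

And the leftovers? She lists them as unassigned under her settings, and she writes up the K=20 result.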